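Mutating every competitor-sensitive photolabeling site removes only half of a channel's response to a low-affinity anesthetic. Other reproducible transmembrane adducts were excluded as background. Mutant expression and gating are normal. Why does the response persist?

The likeliest explanation is that one or more of the adducts excluded as background marks a functional site. A low-affinity anesthetic often cannot reach a high enough free concentration to displace a tighter-binding probe, and both may even fit in one pocket, so real sites can fail a competition test. For example, with probe at ten times its Kd, anesthetic at twice its own Kd reduces occupancy by only about 15%.

I would consider the causes in this order:

1. A real site was discarded. Map the excluded adducts onto a structure and prioritize those in cavities, at subunit interfaces or near gating elements, especially if they label at low probe concentrations and plateau. Linear growth suggests weak or nonspecific binding. Repeat competition with probe below its half-saturating concentration, brief irradiation and the highest soluble anesthetic concentration. Use sealed glass vessels if the drug is volatile. Sites that still resist protection remain unresolved. Some will be probe-specific, but mutate those that saturate and have a plausible pocket.
2. The mutations only weakened the known sites. A photolabeled residue can lie one or two helical turns from the anesthetic's pocket, and alanine is often too mild a change. Dock both probe and anesthetic in the state the drug favors, try tryptophan or another bulky residue at positions lining the cavity, and check whether the mutant pockets still label.
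3. The probe misses a site the anesthetic uses. Its photoreactive group may not fit or react there, or the labeled peptide may escape detection. Check transmembrane coverage, add a chymotrypsin digest, and label in the state the drug favors. A probe with different photochemistry is the next option.

The quickest discriminating experiment is to photolabel your combined mutant. Continued labeling of the original pockets favors the second explanation, while their loss with the excluded adducts retained favors the first. Then mutate the pockets at the best two or three excluded sites, both in wild type and in the combined mutant. Measure full concentration-response curves at matched baseline activation, since a single concentration cannot separate lost potency from lost efficacy.

If the response survives all that, use chimeras with an insensitive relative to locate the remainder. I would pursue a bilayer-mediated effect only after those tests.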